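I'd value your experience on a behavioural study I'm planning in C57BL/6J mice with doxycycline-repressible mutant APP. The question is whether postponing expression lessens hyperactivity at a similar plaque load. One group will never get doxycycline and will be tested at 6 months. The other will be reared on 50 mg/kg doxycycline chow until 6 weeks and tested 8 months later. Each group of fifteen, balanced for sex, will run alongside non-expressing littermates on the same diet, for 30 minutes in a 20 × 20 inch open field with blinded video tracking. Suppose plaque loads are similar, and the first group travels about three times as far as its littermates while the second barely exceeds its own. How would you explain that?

Similar plaque loads with very different activity imply that plaque burden alone does not set the hyperactivity. The main designed difference is whether APP was overexpressed during the first six weeks, while forebrain circuits were maturing, but two alternatives need weighing.

The first is age, since testing occurs at six months in one group and about nine and a half in the other. Ordinary ageing and any lasting effect of doxycycline are shared by the matched littermates. Age could explain the result only if APP-driven hyperactivity itself almost vanished over those three and a half months. Such a collapse of a threefold effect is unlikely in middle adulthood with the transgene still active, although retesting the early group at the later age would check it.

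The second is incomplete recovery of expression after doxycycline, since plaques reflect cumulative exposure and do not measure current APP or soluble Aβ. However, 50 mg/kg is a modest dose, and clearance should occupy very little of the following eight months. Reaching a similar plaque load also requires substantial expression. Needing eight months instead of six leaves room for a somewhat lower level, but this would have to straddle a sharp behavioural threshold to remove nearly the whole effect. Blots of the brains collected for plaque measurement would show whether the levels are comparable.

The likeliest explanation is therefore that mutant APP overexpression during early development alters circuit maturation and produces lasting hyperactivity, whereas expression begun after six weeks deposits comparable amyloid with little effect on locomotion. The result supports the conclusion that postponing expression lessens hyperactivity at a similar plaque load. It does not identify whether full-length APP, soluble Aβ or another fragment is responsible, or show that the delayed mice are cognitively normal.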